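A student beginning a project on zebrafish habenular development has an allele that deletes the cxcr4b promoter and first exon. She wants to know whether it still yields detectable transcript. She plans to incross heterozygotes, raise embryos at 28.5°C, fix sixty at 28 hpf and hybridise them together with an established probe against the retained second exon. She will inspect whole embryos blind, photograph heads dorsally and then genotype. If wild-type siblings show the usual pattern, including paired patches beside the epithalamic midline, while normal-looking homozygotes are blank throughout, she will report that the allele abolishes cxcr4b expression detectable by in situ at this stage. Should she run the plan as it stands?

The first thing to ask is whether a homozygote could look blank while still making the RNA. A probe against deleted sequence would do that, but hers recognises the retained second exon, so it should also reveal transcripts from an alternative start site that include this region. Lingering maternal RNA or cross-hybridisation with cxcr4a would add signal, so neither could produce a false blank.

Next comes the handling. Fixation and protease treatment affect probe access and RNA retention, but the embryos are processed together, and a technical failure would hardly sort by a genotype determined after blind scoring. Fixation also damages DNA, although short genotyping amplicons routinely work after in situ. Pigment is only beginning to appear at 28 hpf and could not conceal the whole pattern.

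Could the expressing cells simply be missing? Loss of cxcr4b disturbs migration of the lateral line primordium and germ cells, so an empty spot in a head photograph might be ambiguous. She is inspecting whole embryos, however, where displaced cells would still stain, and normal-looking homozygotes are very unlikely to have lost every expressing tissue. Sixty embryos should supply about fifteen homozygotes and fifteen wild types, plenty for an all-or-none comparison. Trace transcript could remain, but her claim is already limited to what in situ detects at this stage.

Yes, she should run it as it stands, and I am confident that the result described would support her wording.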